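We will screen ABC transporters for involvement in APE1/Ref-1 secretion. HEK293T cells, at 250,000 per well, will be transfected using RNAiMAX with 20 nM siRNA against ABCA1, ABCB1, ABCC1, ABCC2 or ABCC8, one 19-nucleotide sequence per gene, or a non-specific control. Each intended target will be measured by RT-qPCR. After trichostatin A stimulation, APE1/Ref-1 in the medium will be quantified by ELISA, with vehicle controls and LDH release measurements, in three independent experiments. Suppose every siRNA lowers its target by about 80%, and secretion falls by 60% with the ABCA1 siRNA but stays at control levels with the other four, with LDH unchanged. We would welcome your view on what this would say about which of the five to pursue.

I first wonder whether the ABCA1 siRNA could be acting through one of the other four transporters, since each well is checked only for its intended target. The screen itself largely answers that. Lowering each of those genes directly by 80% leaves secretion intact, so accidental silencing would have to be considerably deeper, or hit several redundant transporters together, to cause a 60% fall. ABCA1 belongs to a different subfamily, and a single 19-mer is unlikely to do either. A sequence alignment would be a sufficient precaution.

Then I ask what else differs between the ABCA1 wells and the control. Lipid, RNA dose and trichostatin A are matched, so their general effects should cancel, and four other siRNAs behaving like the control support that. Unchanged LDH argues against a difference in leakage. Fewer cells could mean less protein in the medium, but explaining the result would take roughly 60% fewer cells with no change in released LDH, which seems unlikely.

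What doesn't cancel is the siRNA's own seed sequence, which could repress unrelated genes involved in making or secreting APE1/Ref-1. That is a real possibility with one sequence at 20 nM, and it limits how firmly I would assign the mechanism. It gives me no reason to prefer another candidate, however, and it is what follow-up of a screening hit normally tests.

I would pursue ABCA1. It is the only one of the five whose knockdown reduces stimulated secretion, and the comparable knockdowns make that a fair ranking. I would next use an independent siRNA or an siRNA-resistant rescue, checking that cellular APE1/Ref-1 is unchanged. The other four become lower priorities, although residual protein could conceal a contribution. The result would implicate ABCA1 in secretion without showing that it carries APE1/Ref-1 itself.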